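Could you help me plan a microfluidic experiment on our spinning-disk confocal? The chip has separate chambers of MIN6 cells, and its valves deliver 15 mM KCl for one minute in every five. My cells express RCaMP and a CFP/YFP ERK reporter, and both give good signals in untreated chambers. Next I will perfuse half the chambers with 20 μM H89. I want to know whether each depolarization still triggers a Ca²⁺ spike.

Reserve chambers for cells co-expressing RCaMP and the high-affinity indicator YC-Nano50. Leave out the ERK reporter there, since YC-Nano50 also uses CFP and YFP. Under H89, spikes can persist while RCaMP stays flat, probably because they fall far below its roughly 1 μM Kd. Confocal optics cannot change that affinity.

Run the same valve program with and without H89, perfusing the drug beforehand and throughout. Confirm that both indicators follow every untreated pulse. Then count spikes from YC-Nano50's yellow/cyan ratio, accepting reversible, pulse-locked rises larger than those from buffer-only switches.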